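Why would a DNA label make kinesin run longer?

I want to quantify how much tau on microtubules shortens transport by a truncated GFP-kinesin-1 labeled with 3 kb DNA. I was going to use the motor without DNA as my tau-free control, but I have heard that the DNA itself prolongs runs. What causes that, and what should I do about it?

The cause is unknown. Slowly diffusing DNA might hold a detached motor nearby until it rebinds unnoticed, or weak DNA contacts with the motor or microtubule might reduce detachment. The lengthening itself occurs in at least one truncated kinesin-1 and is around 1.5-fold, although sampling or scoring could account for some of it. Your proposed control could therefore hide part of tau's effect.

Use Cy5-DNA and film both populations together at every tau level, including zero, with one duration cutoff. Unless they match, keep both baselines for any force comparisons, and calculate tau's effect separately within each population.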